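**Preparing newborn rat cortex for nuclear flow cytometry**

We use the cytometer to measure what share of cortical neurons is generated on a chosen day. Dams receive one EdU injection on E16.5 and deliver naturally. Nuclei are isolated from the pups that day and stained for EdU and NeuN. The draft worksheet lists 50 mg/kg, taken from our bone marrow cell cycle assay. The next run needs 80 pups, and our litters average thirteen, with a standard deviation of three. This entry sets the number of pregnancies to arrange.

Replace the worksheet dose with 25 mg/kg before arranging any pregnancies. A dose suited to a brief pulse can harm cells over later divisions, and above about 25 mg/kg one injection may mean fewer pups at birth. This happens in the uterus, whichever instrument reads the label.

1. Count the sperm-positive day as E0.5, weigh each dam and inject once. Stay within 10 to 25 mg/kg, because this range labels neurons while largely sparing litters. Injecting later is not a dependable safeguard.

2. Calculate the expected litter as m = L × r, where L is the untreated mean and r is the fraction retained. Here, r near one gives thirteen. Any higher dose needs a pilot to measure r, with wholly lost litters entered as zero so that yield is not inflated.

3. Find the smallest dam count n with n × m − 1.645 × s × √n ≥ N, where s is the standard deviation and N is the target. This gives about 95% assurance. Seven dams cover about 78 pups and eight cover about 90, so arrange eight. Any additional injection day needs its own litters.

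4. Run the pregnancies in batches and compare the first live counts with colony records, because the threshold is approximate.

5. Compare the first samples with unlabeled nuclei put through the same stain, since brightness in sections does not guarantee separation on a cytometer. If separation is poor, improve permeabilization and use fresh click reagents before considering more EdU.

6. Section one spare brain to verify timing. Later injections should mark upper layers, and earlier ones should mark deep layers.

7. Shift toward 10 mg/kg if litters are small and the positive peak is well separated, because there is signal to spare.

These doses are not established for mice, repeated injections or survival beyond birth. A full litter also does not show that labeled neurons are undamaged.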